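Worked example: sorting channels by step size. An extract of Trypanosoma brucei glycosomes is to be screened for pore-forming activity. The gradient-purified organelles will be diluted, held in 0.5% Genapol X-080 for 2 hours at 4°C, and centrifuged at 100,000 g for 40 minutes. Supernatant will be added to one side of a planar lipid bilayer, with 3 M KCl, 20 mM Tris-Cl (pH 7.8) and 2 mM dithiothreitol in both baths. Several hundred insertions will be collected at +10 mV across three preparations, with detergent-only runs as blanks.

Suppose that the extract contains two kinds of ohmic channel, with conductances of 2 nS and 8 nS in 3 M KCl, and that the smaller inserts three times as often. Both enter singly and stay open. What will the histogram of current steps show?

A channel in this extract first spends two cold hours exchanging its membrane lipids for a mild nonionic detergent. It remains in the supernatant during centrifugation, then enters a bath where the detergent is diluted and it encounters concentrated salt and dithiothreitol. It may wait there for minutes before inserting. Some molecules will aggregate or stick to the chamber, reducing the number of events, but the stated insertion ratio already describes those that reach the bilayer.

During that wait, dithiothreitol at 2 mM and pH 7.8 could reduce an accessible disulfide. To change the histogram, that bond would have to control the pore's dimensions or stability. This is unlikely for a protein that normally faces the reducing cytosol, where its cysteines should mostly be free thiols. The reagent is more likely to preserve that state against air oxidation. It is also present equally on both sides and contributes negligible conductivity beside 3 M KCl. Nothing here suggests a departure from the stated conductances.

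Once inserted, each channel experiences 10 mV with no salt gradient. Because it stays open, it adds one lasting step equal to its conductance multiplied by the voltage, regardless of how many channels preceded it.

The histogram will therefore show two well-separated peaks, at 20 pA for the 2 nS channel and 80 pA for the 8 nS channel. Their areas will be about 3:1, so 400 insertions would give roughly 300 small steps and 100 large ones.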